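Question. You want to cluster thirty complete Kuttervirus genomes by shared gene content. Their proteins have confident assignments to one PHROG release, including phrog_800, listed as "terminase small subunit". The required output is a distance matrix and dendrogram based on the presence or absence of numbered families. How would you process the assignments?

Model answer. Relying on database families invites a familiar error, since a convincing match can deliver an incorrect name. It probably does so for phrog_800 in the September 2021 release. A terminase pair elsewhere, adjacent nucleotide metabolism genes and structural matches all favour calling it a putative deoxynucleoside kinase in any account of function.

To affect a result, however, the name must be used. This calculation uses only family numbers, and two genomes share phrog_800 whatever it is called. Renaming it would change no distance. I would therefore take the assignments as they are, build a presence and absence table, calculate Jaccard distances and cluster the genomes by average linkage.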